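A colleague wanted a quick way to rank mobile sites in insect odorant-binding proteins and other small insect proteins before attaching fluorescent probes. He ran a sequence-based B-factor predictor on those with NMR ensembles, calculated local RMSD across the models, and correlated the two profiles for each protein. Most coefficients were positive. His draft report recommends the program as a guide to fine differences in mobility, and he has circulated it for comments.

Loops in NMR ensembles generally scatter more than helices or strands, so his positive coefficients could reflect loop recognition alone. He should predict secondary structure from each sequence and give coil three points, strand two and helix one. He should then compute per-protein Spearman correlations with RMSD for both approaches, with ties averaged. The recommendation stands only if the program's paired advantage is significant by a Wilcoxon signed-rank test. The report should also explain that around 0.7 counts as excellent, even for simulations that start from a known structure.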